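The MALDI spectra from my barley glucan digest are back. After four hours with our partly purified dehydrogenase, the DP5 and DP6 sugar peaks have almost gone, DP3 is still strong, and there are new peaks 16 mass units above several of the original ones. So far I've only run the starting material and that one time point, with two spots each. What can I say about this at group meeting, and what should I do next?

You can say that the preparation appears to oxidize the oligosaccharides, and that DP5 and DP6 are depleted relative to DP3. A gain of 16 fits oxidation of the reducing end to the aldonic acid. Call it preliminary, though, because potassium adducts also sit 16 above sodium adducts, and the enzyme could have brought potassium with it.

I wouldn't claim a preference for longer chains yet, although it is plausible. A contaminating glucanase could remove DP5 and DP6 while making DP3, which often dominates these digests anyway. MALDI intensities are also only relative, and your two spots are technical replicates.

Before the meeting, desalt the remaining sample with a little sodium-form cation exchange resin and respot in DHB. Potassium peaks should collapse, while acids persist, often with a sodium salt peak 38 above the original sugar.

Then run triplicate reactions, sampling at 0, 15, 30, 60, 120 and 240 minutes. Follow each sugar and acid in the mixture itself, since chains that react alike separately may be oxidized unequally when they compete. Include boiled enzyme and a reaction without electron acceptor, and quantify by HPAEC-PAD if you can. A real preference will give DP5 and DP6 acids that match the sugar lost. If shorter neutral sugars accumulate, especially without acceptor, you have a hydrolase and need another purification step.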